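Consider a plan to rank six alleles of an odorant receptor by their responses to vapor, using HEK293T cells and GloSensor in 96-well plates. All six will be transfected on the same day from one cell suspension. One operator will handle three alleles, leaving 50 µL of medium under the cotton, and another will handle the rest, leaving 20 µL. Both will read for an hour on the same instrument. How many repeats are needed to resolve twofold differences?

Variation between cell batches would ordinarily be the first concern, but every allele here comes from the same suspension.

Before counting repeats, notice that the groups being compared also differ in the environment of the cells that do the measuring. A detail that seems to govern only the delivery of a stimulus can alter the capacity to respond to it. When that detail follows the groups, replication merely makes a biased estimate more precise.

Here depth of medium follows the operator, and therefore the allele. Diffusion would seem to favor the second operator's wells, but in practice they are the handicapped ones, perhaps because the cells dry, suffer osmotic stress or have less substrate. Three normal alleles could be reproducibly classed as partial losses of function.

Expect 20 µL to give about a third of the peak obtained at 50 µL, an artifact larger than the twofold difference being sought. No number of repeats will remove it. Both operators should leave a measured 50 µL in every well, including the unstimulated wells used for subtraction. They can then run three independent experiments, all at that volume, and use the scatter among them to decide whether more are needed.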